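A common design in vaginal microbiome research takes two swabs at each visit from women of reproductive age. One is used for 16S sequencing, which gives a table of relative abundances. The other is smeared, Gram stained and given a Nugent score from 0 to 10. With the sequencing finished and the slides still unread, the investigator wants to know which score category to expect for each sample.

These data arise from two different processes. Sequencing divides each taxon's reads by the total, whereas microscopy counts selected cell shapes per field. The two generally agree when Lactobacillus, Gardnerella or BVAB1 is abundant.

Now let Enterococcus or Staphylococcus dominate. Cocci earn nothing and absent lactobacilli earn four points, suggesting 4–6. But a proportion does not fix a count, and just one to four Lactobacillus-like rods per field give 2 when other scored shapes are absent. That explanation is untested, but these communities do most often score 0–3.

Since fractions cannot determine points, predictions must come from paired smears for each community subtype. Match taxon names to VALENCIA's fixed centroids, calculate θ = Σpq / (Σp² + Σq² − Σpq) for sample proportions p and centroid proportions q, and take the highest. Predict 0–3 for IV-C2 (Enterococcus) and IV-C4 (Staphylococcus), keeping them apart from the rest of IV-C, where results are mixed.

Evidence for these rare subtypes is limited to nonpregnant US women, so check by tabulating your subtypes against blinded scores.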